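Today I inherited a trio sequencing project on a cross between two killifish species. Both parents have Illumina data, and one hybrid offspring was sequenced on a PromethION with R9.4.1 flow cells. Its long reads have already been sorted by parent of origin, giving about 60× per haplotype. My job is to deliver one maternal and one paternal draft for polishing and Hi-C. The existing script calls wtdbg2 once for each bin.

R9.4.1 reads often get homopolymer lengths wrong, so compressing homopolymers in the seeds can change which overlaps are found. Sorting by parent does not remove those errors. Within each bin, ordinary and compressed seeds may recover different genes and break at different sites, and any single run could forfeit some of both.

I'll assemble each bin twice, using `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`. Before dropping either, I'll list the BUSCO genes complete only in the weaker run and align the pair to find bridged gaps. If it contributes either, I'll run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50. Maternal and paternal contigs stay separate throughout.

A merge stays only if it beats both inputs on completeness and contiguity at equal polishing, without inflated size or duplication. I know of no validation on binned reads, so I'll also compare it with Flye before committing to polishing.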